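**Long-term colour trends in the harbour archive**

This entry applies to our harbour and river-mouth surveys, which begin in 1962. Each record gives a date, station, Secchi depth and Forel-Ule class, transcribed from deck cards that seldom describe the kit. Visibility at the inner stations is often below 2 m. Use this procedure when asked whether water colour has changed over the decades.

The usual approach is to remove outliers and fit a trend, but this misses crews who carried only the Forel set (1-11). Their readings look valid, and adding the Ule set (12-21) later mimics browning. Complete these steps first.

1. Convert any separately numbered Ule readings, then blank values outside 1-21, so that all years share one numbering.
2. Plot yearly class counts for stations sharing equipment. Tabulate maxima and shares of blanks, 11s and values above 11 to expose a ceiling.
3. Repeat for turbid samples, where high classes are expected. Start at Secchi depths of 2 m or less, tuning this rough cutoff against full-scale years.
4. Multiply each year's turbid sample count by the share of comparable full-scale samples reaching 12. If many are expected and almost none appear, treat the year as probably capped, even without documentation.
5. Test trends only from when Ule classes appear consistently. Drop capped periods whole, because partial deletion favours clear water. Use Secchi depth if little remains.
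6. Check the inference at matched Secchi depth, station and season, since a ceiling lifting everywhere at once suggests equipment. Report trends before and after exclusion.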